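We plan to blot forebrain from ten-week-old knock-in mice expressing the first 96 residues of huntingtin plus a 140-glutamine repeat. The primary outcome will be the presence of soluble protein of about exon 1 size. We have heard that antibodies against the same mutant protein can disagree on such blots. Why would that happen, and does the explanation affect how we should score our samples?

In truncated 140Q knock-ins, mEM48 reveals the soluble fragment and aggregates, whereas 1C2 overlooks the fragment despite its expanded repeat. The cause is unsettled: folding may conceal epitopes, or mEM48 may just be more sensitive. Scoring is the same either way. Because laboratories report differing results, we will verify detection with both antibodies on duplicate lanes, using nitrocellulose because PVDF can lose the fragment. A blank 1C2 lane will never establish absence. Our endpoint will be an mEM48 band that comigrates with a repeat-matched exon 1 control and is lacking in wild type.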